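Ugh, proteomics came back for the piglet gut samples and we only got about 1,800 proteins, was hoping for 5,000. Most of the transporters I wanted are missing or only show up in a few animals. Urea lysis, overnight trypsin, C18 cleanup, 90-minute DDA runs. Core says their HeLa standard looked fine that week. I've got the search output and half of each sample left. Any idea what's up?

My best bet is poor membrane protein extraction in urea, compounded by DDA sampling scarce peptides inconsistently. The good HeLa run points away from the instrument. Check your search output before using more sample:

1. Poor extraction. If Na/K-ATPase and aminopeptidase N are weak, re-extract in 5% SDS with sonication, including any pellet, then digest by S-Trap or SP3 with Lys-C and trypsin. Avoid boiling, which aggregates transporters.

2. Swamping by abundant proteins. If smooth muscle proteins, albumin and hemoglobin dominate, enrich membranes from unlysed tissue, or separate peptides into about eight high-pH fractions.

3. Poor digestion or degradation. Missed cleavages above roughly 30% suggest the urea needed diluting further, to below 2 M. Many nontryptic ends in a semitryptic search implicate gut proteases, so thaw directly into SDS with inhibitors. If these are mucosal scrapings, some transporters may have degraded before freezing. Should nontryptic ends persist, test washing fresh tissue and releasing villi with cold EDTA before your next collection.

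4. Search settings. Use the full UniProt pig proteome, since the reviewed set is tiny and could alone explain your count. Also allow carbamylation, which urea causes.

Unless a new search fixes it, try the SDS prep on small portions of two or three samples and run them beside the old digests by DIA, which should reduce missing values. If key transporters remain patchy, switch to targeted PRM with two or three unique peptides each.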